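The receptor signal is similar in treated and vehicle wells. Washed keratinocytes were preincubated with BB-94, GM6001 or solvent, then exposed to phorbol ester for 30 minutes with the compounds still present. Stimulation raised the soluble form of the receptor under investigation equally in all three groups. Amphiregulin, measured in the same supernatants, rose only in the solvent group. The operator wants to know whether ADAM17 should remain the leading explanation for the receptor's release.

Read this as an ordinary negative inhibitor result and give other mechanisms priority. These compounds can understate ADAM17's role when a receptor accumulates over several days in resting cultures, and stable knockdown is then needed to decide. Here, release was triggered and collected within half an hour. The inhibitors are well suited to that kind of experiment, so complete the standard analysis.

1. Confirm that all readings lie within the assay's working range. Dilute and repeat any saturated samples, since saturation can hide a difference.
2. Normalize to cell number. For each treatment, subtract the matching unstimulated value to obtain induced release. Repeat with those baseline wells if they were omitted.
3. Calculate inhibition for each compound as 1 − (induced release with inhibitor ÷ induced release with solvent).
4. Apply the same calculation to amphiregulin. Its phorbol-induced shedding depends largely on ADAM17, so its suppression shows that the drugs worked on acute shedding in these wells during the relevant period.
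5. Use at least three biological replicates, and check that the confidence interval for the receptor excludes a reduction you would consider meaningful. A wide interval calls for more replication.
6. Check membrane integrity, for example by measuring lactate dehydrogenase in the medium. Damaged cells can release receptor without regulated cleavage.
7. If these checks pass, record that the induced release is insensitive to both inhibitors and that ADAM17 is unlikely to be its main driver. There is no need to build knockdown lines before moving on.
8. Investigate alternatives. Ultracentrifuge cleared medium to look for receptor on vesicles, test inhibitors of other protease classes, and consider secretion of a stored soluble form.

Limit the conclusion to the stimulated response. Any later claim about this receptor's basal release over days will need a separate experiment.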